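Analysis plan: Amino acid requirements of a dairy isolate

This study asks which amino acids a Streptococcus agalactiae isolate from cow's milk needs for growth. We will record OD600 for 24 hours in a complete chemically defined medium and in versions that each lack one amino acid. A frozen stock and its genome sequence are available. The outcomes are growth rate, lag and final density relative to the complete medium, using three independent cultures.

Each curve arises from whichever cells multiply during preculture and measurement, including any mutants the medium favors. In this species, defined medium can enrich mutants of the fatty acid synthesis repressor FabT in one to three overnights. Conventional adaptation could therefore leave us describing a different genotype.

Inocula will be raised in Todd Hewitt, washed twice in amino acid-free base, and transferred directly to the assay at an OD600 of 0.05. We will count generations as log2(final OD/starting OD) and fit log-linear growth after the first one or two doublings.

We will sequence fabT from unfractionated inocula and endpoint cultures. Mutant share will be estimated as mutant peak height over combined mutant and wild-type heights, and affected cultures will be reported separately. Clean traces cannot rule out individual variants under roughly 15–20%. Late-growing cultures will be regrown in Todd Hewitt and retested, since a mutation persists while physiological adjustment should reset.

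Whether this selection extends to our isolate and recipe is unknown. We will allow defined-medium preculture only if triplicates remain wild type after one and three passages in both media.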